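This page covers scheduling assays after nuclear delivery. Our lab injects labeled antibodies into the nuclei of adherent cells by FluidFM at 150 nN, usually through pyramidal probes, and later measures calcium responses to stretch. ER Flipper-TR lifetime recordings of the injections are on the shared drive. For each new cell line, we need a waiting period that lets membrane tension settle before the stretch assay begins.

The usual approach takes the in-contact lifetime as the peak and extrapolates a decline. That can misjudge the wait, because envelope and ER lifetimes tend to climb further when a pyramid comes out, probably from renewed stress.

1. Deliver with a sharpened cylinder where possible, because it disturbs the ER less and avoids that climb. This matters especially with actin drugs, whose effects pyramids can obscure.
2. Record baseline, the entire hold, immediate withdrawal and about five minutes afterward. Frames of 18–40 seconds can catch the rise. Standardize hold length and retraction speed so cells are comparable.
3. Subtract the last held lifetime from the first withdrawn lifetime, separately for envelope, ER and contact site. Never model a positive difference as relaxation, which would lower the signal.
4. Include untouched cells and cells kept indented for the same total time, because drift and creep can mimic the effect.
5. Set the wait from an observed return to baseline, imaging longer if necessary. The pattern is known from just one setup, so its duration needs measuring in each line.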